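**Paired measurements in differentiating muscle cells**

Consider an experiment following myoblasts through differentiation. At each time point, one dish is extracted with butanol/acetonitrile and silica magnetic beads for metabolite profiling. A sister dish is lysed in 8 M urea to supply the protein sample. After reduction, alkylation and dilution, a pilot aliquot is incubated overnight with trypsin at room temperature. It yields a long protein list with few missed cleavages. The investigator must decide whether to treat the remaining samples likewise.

A digestion should be chosen for the physical state of its substrate. Special care is needed when the protein to be digested has been aggregated onto bare silica by butanol/acetonitrile. Such material gives about a quarter more identifications after 40–60 minutes with heat-stable rapid trypsin at 60 °C than after a night with standard trypsin at room temperature. Cleavage statistics can conceal the shortfall, since protein retained on the beads contributes nothing to them.

In the present example, however, the beads serve only the metabolite dish. The proteome comes from a separate urea lysate and has never been precipitated onto a surface. Conventional digestion is appropriate, and the low rate of missed cleavages, alongside the long protein list, can be read in the usual way as a sign of efficient cutting.

The investigator should therefore continue. Each reduced and alkylated lysate is brought to 1 M urea, given one part trypsin to fifty parts protein, and left overnight. The peptides are then acidified and desalted, and identification counts and replicate agreement are monitored as routine.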